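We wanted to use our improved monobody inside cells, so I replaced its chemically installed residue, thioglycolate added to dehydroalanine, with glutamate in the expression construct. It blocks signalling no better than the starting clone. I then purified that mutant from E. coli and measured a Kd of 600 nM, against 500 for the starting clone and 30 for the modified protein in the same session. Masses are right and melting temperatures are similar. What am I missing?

A gain made through dehydroalanine need not transfer to the nearest natural residue, because the backbone can differ as well as the side chain, even with correct masses and similar melting temperatures. Your Kd values are enough to explain the cell result.

There are four possibilities, which your data don't yet separate:

- Glutamate is too short. The thioglycolate adduct, carboxymethylcysteine, has one more atom between backbone and carboxylate, a reach no standard acidic residue provides.
- The tight binder is the D epimer, since addition to dehydroalanine usually gives both forms and translation gives only L.
- The sulfur contributes through packing, geometry or the lower carboxylate pKa.
- The reactions subtly rearrange the binding loop.

The quickest test is to treat your reduced cysteine mutant with about 10 mM iodoacetate (not iodoacetamide) at pH 8 for 30 to 60 minutes in the dark. That gives the same side chain, purely L. Confirm the 58 Da gain, desalt and measure binding. A Kd around 15 to 30 nM points to length or sulfur, while weak binding points to the D epimer or a loop change. Also take the glutamate mutant through the original chemistry to check whether treatment alone improves binding.

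For an expressible binder, randomise that position and its neighbours and reselect by yeast or phage display, including one-residue loop insertions to extend the reach. If the pure L form binds weakly, try glycine there with acidic residues nearby.

To get a cell answer sooner, electroporate the modified protein, with the starting clone as control, and read signalling within a few hours. That tells you whether 30 nM is enough before you build a library.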